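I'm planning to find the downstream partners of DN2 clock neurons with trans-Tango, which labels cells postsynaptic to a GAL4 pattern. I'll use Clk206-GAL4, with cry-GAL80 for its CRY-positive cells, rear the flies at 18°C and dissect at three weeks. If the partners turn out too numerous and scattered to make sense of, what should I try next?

Start with your source population, which is defined by a block that nobody has measured. Such blocks can hold in one cell type and leak in another, leaving activity that gets credited elsewhere. A mutation that restricts cutting of the protein GDF15 in some cell lines still lets Caco-2 cells release a mature-sized product, possibly through a backup site.

Your block is GAL80, and any neuron escaping it can contribute partners, inflating the DN2 list.

Expressing cry doesn't guarantee silencing by cry-GAL80. With this driver, s-LNvs and DN1as remain labelled alongside DN2s, probably because the ratio of GAL80 to GAL4 varies. Regard every Clk206 cell type as a possible source until you see it dark. Identify the presynaptic somata in each brain by position, anti-PER and anti-PDF, and exclude the known s-LNv and DN1a arbors before calling any fibre a DN2's. Then repeat with independent, narrower DN2 drivers, inspecting their somata too, and give most weight to the partners that recur.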